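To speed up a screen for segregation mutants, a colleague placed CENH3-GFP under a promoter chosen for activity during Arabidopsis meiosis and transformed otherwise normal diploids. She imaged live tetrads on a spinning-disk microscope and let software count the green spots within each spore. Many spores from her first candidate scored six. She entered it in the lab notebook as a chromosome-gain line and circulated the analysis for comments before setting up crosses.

The crosses should wait, because a normal spore could give this score. Tetrad spores typically contain one autofluorescent green dot regardless of any construct. If her promoter labels five centromeres that early, the software will find six spots, and a spinning disk does nothing to prevent it.

She should recount in late uninucleate microspores. The native dot disappears at the mid-uninucleate stage, and the nucleus remains single and decondensed until the first pollen mitosis. That window was established with WOX2, and outcomes elsewhere have been uneven, so she must test it with her promoter. This means running bud series from nontransgenic and normal diploid reporter plants through identical imaging and detection settings. She needs a stage where the former show no dot and the latter mostly show five. If her signal has faded by then, she should switch to WOX2.

Next, she should give the software complete nuclear stacks of enlarged, vacuolate spores without doublets, in three replicates of at least 100. Sixes that persist there, and are absent from the diploid control, would support chromosome gain.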